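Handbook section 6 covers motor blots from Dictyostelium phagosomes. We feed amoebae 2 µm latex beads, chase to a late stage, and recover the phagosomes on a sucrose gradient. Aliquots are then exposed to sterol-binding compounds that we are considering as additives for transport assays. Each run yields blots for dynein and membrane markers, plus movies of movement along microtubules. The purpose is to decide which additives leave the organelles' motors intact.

Express dynein per phagosome, and trust no membrane marker as a reference until it proves stable under the additive. In isolated late macrophage phagosomes, brief cholesterol extraction removes around half the Rab7 and flotillin, whereas dynein remains and loses its clustering. Transport can therefore decline without motor loss. Findings vary among laboratories, and amoebae have different sterols, so establish retention in your own material.

1. Equalize samples by OD600, read against a bead standard curve. Bead number is unaffected by what leaves the membrane.

2. Blot a dose series in the linear range, listing dynein and its recruiter, Rab7, individually. A ratio relative to control equals motor fraction retained divided by marker fraction retained. Full retention over half retention reads as 2, a spurious gain.

3. Check sterol removal with filipin, because an unchanged motor band says little about sterol dependence if extraction failed.

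4. Immunostain, blind the samples, and take confocal traces around at least 20 phagosomes per condition. The mean cross-checks the blot. A reduced standard deviation at the same mean suggests dispersal, which blots cannot detect. Diffraction limits the detail.

5. Measure motile fraction, velocity, and time above half-maximal load in an optical trap at matched stall forces. Motors that cooperate badly move fewer organelles and sustain stalls more briefly, although the movers keep their usual speed. An additive can pass the blot and still fail here.

6. Expose motor-coated beads in parallel. They have no membrane, so an effect on them points to direct inhibition.

7. Include a dispersing treatment such as purified lipophosphoglycan, confirming that sterol, Rab7 and dynein are preserved. A compound that both removes Rab7 and breaks up clusters cannot reveal which change hurt transport.

Repeat the retention check for longer exposures, other motors or organelles, and living amoebae.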